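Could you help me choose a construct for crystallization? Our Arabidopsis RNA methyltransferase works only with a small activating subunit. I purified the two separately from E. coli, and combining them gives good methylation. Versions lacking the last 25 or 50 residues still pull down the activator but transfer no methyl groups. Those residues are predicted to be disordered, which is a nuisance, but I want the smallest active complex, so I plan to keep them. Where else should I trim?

Settling the boundaries now could commit you to a floppy tail that catalysis never needed. The activator may shield an aggregation-prone surface. Full-length enzyme may recover from being made alone, while a shortened one needs protection during synthesis. Neither your pull-down nor your full-length control excludes this.

Co-express both deletions and full length with the activator, tagging the enzyme at its N-terminus. Capture through that tag, gel filter and discard aggregates. Quantify both subunits on a calibrated gel, then assay at equal enzyme concentration, adding activator until the rate plateaus. Run your separately purified proteins alongside, with activator alone and a co-expressed catalytically dead mutant as blanks. Divide each rate by that of full length prepared the same way.

A deletion that works only after co-expression is a crystallization candidate, and you should produce it that way. If it fails by both routes despite forming a soluble, unaggregated complex, keep those residues. Evidence for such rescue is thin, and rescue may be partial, so measure Km and turnover before setting trays.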